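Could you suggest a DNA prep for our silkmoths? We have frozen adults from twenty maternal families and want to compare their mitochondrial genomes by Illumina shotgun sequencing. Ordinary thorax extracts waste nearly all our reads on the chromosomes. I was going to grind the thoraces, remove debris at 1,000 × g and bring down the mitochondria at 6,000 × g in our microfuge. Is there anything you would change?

Yes, I would change which fraction you keep. Your 6,000 × g pellet will probably catch nuclear DNA that the first spin missed, making it no better than your ordinary extracts and perhaps worse. You want the supernatant above it.

Dounce three thoraces per family in 1 mL of chilled buffer containing 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl at pH 7.8, and save an aliquot. Do your two planned spins, then **transfer the second supernatant and spin it at 13,000 × g**. Give each spin 10 minutes at 4 °C. Make your libraries from the last pellet.

Support for these forces comes from just one moth species, so practise on spare animals. Split a cleared homogenate among middle spins of 2,000, 4,000, 6,000 and 8,000 × g, finishing each at 13,000 × g. Run mitochondrial and single-copy nuclear qPCR on the pellets and saved aliquot, and go with the cleanest final pellet that provides sufficient DNA.

Sequence a pilot before pooling all twenty families. Even a good preparation may give only about a quarter mitochondrial reads.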